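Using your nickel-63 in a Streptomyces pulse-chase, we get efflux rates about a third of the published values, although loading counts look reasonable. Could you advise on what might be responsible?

With normal loading, the likeliest cause is a difference in chase conditions or culture state. I would check these in order:

1. Released label may be taken up again. Compare your usual chase with tenfold more and tenfold less unlabeled nickel, staying well below the concentration that inhibits your strain's growth. Near that level, a chase might itself slow label loss by overloading the cells.
2. Dense pellets slow diffusion and contain inactive cells. Use young, dispersed mycelium, well aerated at about 30 °C with a carbon source, and match any published nickel induction.
3. Wall-bound nickel can inflate loading counts. Wash briefly with 1 mM EDTA and subtract a control loaded on ice.
4. Nickel-63's weak beta emission is easily quenched by biomass and pigments. Check recovery by spiking cell and supernatant samples.

If the gap persists, run the published strain alongside yours and compare rate constants, which avoids differences in biomass normalization.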